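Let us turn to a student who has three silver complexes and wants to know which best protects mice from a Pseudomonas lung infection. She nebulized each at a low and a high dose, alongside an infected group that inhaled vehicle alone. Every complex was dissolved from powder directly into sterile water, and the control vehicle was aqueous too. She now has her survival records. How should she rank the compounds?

Ordinarily we subtract the shared sham's survival and compare compounds at each dose, which can mislead when everything has been put in DMSO to accommodate an insoluble candidate. Limited evidence suggests that DMSO can wipe out a soluble compound's high-dose benefit, and no sham would show that. But look at her preparation. Everything went straight into water, so there is no DMSO to interact with dose, and she needs no extra arms. She should subtract sham survival from treated survival, attach confidence intervals, and rank the three as usual.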